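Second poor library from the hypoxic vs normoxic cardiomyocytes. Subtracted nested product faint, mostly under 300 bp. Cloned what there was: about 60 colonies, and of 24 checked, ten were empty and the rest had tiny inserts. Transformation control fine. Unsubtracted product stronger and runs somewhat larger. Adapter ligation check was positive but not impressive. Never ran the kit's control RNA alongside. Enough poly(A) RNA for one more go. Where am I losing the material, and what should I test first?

My best bet is poor adapter ligation, possibly compounded by short cDNA. A molecule needs adapters at both ends to amplify, so mediocre ligation hurts the scarce subtracted template badly. The empty clones probably just reflect too little insert. Save the RNA and test your leftovers first.

- Repeat the ligation check on both adapter reactions, comparing a housekeeping primer plus the adapter primer against two internal primers, with no RsaI site in either amplicon. If the junction band is below about a quarter of the internal band, clean up the digested cDNA and religate overnight at 16 °C with fresh ligase and ATP-containing buffer.
- Run uncut and RsaI-cut cDNA on a gel or Bioanalyzer. Expect roughly 0.5 to 10 kb before digestion and 0.1 to 2 kb after. Short uncut cDNA points to degraded RNA or poor synthesis, so check a trace of RNA on a Pico chip. Good size but little material means losses during extraction or precipitation, which glycogen will reduce.
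- If both pass, suspect evaporation during hybridization or too little amplification. Retry the stored hybridization with the 75 °C fill-in and 27, 30 and 33 primary cycles. A broader smear suggests usable template remains, while more small product means repeating the hybridization under oil. Keep the first step to about 8 hours, since a much longer one can leave too few single strands to form amplifiable hybrids in the second unless you raise the PEG.

Before committing your sample, take the kit's control RNA through the whole procedure. If it fails, the problem is reagents or handling. If it works and your cDNA passes these checks, your samples may differ very little, so confirm hypoxic induction by qPCR for VEGFA or GLUT1.

Next time, remove fragments below about 200 bp and TA clone fresh product, since small pieces clone preferentially. If the RNA is intact but yield is limiting, SMART amplification from a small aliquot will give you several attempts. If the control keeps failing, I would spend the remaining RNA on RNA-seq.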